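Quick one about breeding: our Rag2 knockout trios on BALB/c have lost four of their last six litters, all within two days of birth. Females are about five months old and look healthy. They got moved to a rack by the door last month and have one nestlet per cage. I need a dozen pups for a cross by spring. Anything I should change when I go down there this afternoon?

Move them to a quiet rack away from the door, since traffic and vibration are the likeliest cause, especially if the losses began after the move. One nestlet is also too little to keep newborns warm, so give each cage 8 to 10 g of crinkle paper and a shelter.

While you're there, check for leaking water and provide breeder chow. Mark the cards so that cages go unchanged from a few days before birth until five days after, and look for milk spots through the cage wall.

I'd also set up two younger pairs now to protect your spring deadline. If the next litters die too, foster onto proven mothers of the same health status and ask the vet to examine fresh carcasses, since Rag2 knockouts are vulnerable to opportunistic infections.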